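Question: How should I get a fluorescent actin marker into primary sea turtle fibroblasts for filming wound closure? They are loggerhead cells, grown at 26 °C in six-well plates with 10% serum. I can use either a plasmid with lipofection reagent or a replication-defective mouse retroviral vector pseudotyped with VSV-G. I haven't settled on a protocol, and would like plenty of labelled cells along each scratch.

Best answer: People will warn you that a mouse vector may find no receptor on turtle cells, but the VSV-G coat gives it a very broad host range.

Notice, however, that your cells and your vector are adapted to different temperatures. Whenever two partners differ like this, it is tempting to arrange everything around the one you must keep alive, leaving the other to underperform. If you infect at 26 °C to spare the fibroblasts, delivery will be low, probably because the vector's enzymes work poorly there. You'll have few cells to film at the wound edge. Lipofection is no escape, as it labels few of these cells.

Use the vector, and let it have 37 °C for the infection alone, since loggerhead fibroblasts cope with that for 12–20 hours. Working at biosafety level 2, start at about 40% confluence. Give each well 1 mL of filtered supernatant and 1 mL of complete medium, with polybrene at 4–8 µg/mL. After the warm night, replace this with 2 mL of fresh medium and move the plate back to 26 °C. Something like one cell in three is a reasonable hope. Check fluorescence at three days and at a week, and do all further growth and filming at 26 °C.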